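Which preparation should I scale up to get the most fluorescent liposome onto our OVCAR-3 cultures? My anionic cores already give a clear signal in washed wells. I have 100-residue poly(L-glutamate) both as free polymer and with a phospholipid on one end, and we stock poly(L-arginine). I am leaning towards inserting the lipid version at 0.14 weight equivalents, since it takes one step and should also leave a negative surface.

Coat the cores with poly(L-arginine), then adsorb the free poly(L-glutamate). That arrangement can give roughly ten times the association of bare cores. Dense insertion by the lipid end can leave just a tenth of the bare level despite a similar charge, probably because extended chains obstruct cell contact. Anchoring is not always harmful, since it can work for hyaluronan on liver cancer cells rich in CD44, and my figures reflect a single ovarian line. Before scaling up, dose bare, layered and inserted versions equally, subtract autofluorescence, and compare them after correcting for brightness.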